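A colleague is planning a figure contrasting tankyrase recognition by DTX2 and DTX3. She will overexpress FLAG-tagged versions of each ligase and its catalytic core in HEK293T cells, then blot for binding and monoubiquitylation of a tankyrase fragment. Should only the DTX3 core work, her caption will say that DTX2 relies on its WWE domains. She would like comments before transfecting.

The DTX3 core does work and the DTX2 core does not bind, but that caption would be wrong as a claim of requirement. Her DTX2 core also lacks the proline-rich region. Residues 176-622, missing just the WWE region, bind and monoubiquitylate the fragment in these cells. Adding W24A/W114A would reinforce the mistake, since it does not induce modification. She should include 176-622 and empty vector, with doses that match soluble ligase levels. Intact DTX2 may still use its WWE domains, so I recommend a caption saying that the remainder is sufficient under overexpression.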